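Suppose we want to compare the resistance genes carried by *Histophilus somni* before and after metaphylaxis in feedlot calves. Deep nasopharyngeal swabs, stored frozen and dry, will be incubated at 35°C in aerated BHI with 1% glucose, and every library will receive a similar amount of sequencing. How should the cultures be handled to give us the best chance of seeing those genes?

Reads are drawn from the broth's mixed DNA, so:

coverage ≈ bases sequenced × target's DNA fraction ÷ genome length.

With sequencing fixed, only the fraction can improve, and total 16S doesn't measure it. That total plateaus at 10 h, while *H. somni* in at least some culture-positive swabs peaks near 14 h, typically tripling coverage or better. Deeper coverage means fewer missed genes.

Therefore, confirm the peak on three or four of your known positives by species-specific qPCR at 0, 8, 10, 12, 14 and 16 h. Unless those curves disagree, harvest both sets at 14 h.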